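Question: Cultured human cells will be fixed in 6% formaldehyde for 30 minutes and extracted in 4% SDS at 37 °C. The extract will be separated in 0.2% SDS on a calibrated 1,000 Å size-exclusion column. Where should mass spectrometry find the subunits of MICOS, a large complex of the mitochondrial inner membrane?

Model answer: An association must outlast extraction to be seen, and weakly held partners may part on the way. For unknown reasons, for example, a standard buffer can yield the yeast export receptor Crm1 without the ribosome precursors it carries.

Dissociation in SDS requires that subunits be inadequately linked. That probably explains why the small mitoribosomal subunit and much of Complex I, in or facing the matrix, give monomers after this fixation.

However, the failure doesn't extend to all mitochondrial complexes. MICOS itself is known to hold together under these conditions, so crosslinking success is already established for the target. The ordinary prediction from assembled size stands: its subunits should elute early and together, near 2 MDa.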